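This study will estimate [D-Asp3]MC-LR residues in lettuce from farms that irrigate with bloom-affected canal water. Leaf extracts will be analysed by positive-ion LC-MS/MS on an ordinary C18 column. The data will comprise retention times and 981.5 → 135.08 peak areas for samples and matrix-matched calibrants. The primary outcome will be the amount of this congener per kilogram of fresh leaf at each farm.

Peak composition will be checked before residues are calculated. Isomers lacking an Adda backbone methyl share the planned transition and overlap the analyte on polar-embedded C18, and matrix matching cannot remove their signal. Their presence in lettuce and their overlap on ordinary C18 are not established.

We will therefore run farm extracts beside the standard, identifying the analyte by 539.3, 375.2 and 599.4. A concurrent rise in 553.3, 361.2 and 585.3 under its peak, exceeding anything in the standard, will show that the isomers are present. We will then trial 539.3 for quantitation, with 375.2 as qualifier.

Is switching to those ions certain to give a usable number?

No. They work for identification, but their quantitative performance is unproven, and they may be too weak at leaf concentrations. We will validate them and their quantitation limits, and use a standard to confirm separation from [Dha7]MC-LR, which also forms 539.3.

Samples free of the isomer fragments at adequate sensitivity will keep the original calculation. The others will be reported as summed isomers pending validation.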